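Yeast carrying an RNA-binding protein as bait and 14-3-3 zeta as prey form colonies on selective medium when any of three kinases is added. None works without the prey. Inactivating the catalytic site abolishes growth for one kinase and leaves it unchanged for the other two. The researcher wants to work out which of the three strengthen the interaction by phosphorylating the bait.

Growth shows only that association has crossed a threshold. Suppose, schematically, that bridging contributes B and phosphorylation contributes P. Active kinase supplies B + P, and dead kinase supplies B. Once B exceeds the threshold, both grow whatever P is, so those two hits remain undetermined.

Finding P therefore requires graded measurements. In mammalian cells, compare similarly expressed active and dead kinase, plus empty vector. Calculate phosphostain/total protein for immunoprecipitated bait, and bound/input bait on immobilized prey. Advance any of the three whose active form exceeds both controls on both ratios, beyond replicate variation.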